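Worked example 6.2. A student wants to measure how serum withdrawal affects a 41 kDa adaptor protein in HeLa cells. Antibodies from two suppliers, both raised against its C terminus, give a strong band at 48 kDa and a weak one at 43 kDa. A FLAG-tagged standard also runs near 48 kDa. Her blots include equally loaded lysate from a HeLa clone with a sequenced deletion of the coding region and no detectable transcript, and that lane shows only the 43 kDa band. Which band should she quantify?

Multiple bands arise when antibodies bind several forms of a target or unrelated proteins. Antibodies against one region can share a strong cross-reaction, and a tag can slow the standard until the two line up. When those clues are the only evidence, each band needs a depletion test, since a fainter, lower one may be the target.

Here that test is already on the blot. A verified knockout in the same cell line removes the 48 kDa band with both antibodies. The student should quantify that band as usual, within the linear range and normalized to total protein.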